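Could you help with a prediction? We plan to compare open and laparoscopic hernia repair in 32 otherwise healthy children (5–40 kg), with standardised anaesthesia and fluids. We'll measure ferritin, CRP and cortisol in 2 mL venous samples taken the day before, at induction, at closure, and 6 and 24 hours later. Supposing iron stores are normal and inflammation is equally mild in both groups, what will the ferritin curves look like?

A child reaches induction fasted but with essentially the same iron stores as the day before. During surgery, anaesthetic vasodilation and infused fluid dilute plasma proteins slightly. Cortisol can respond within minutes, but macrophages and hepatocytes must first receive cytokine signals and then make and release more ferritin. At closure that response has barely begun, at 6 hours it is emerging, and at 24 hours it is still developing.

Repeated sampling could burden the smallest children. Five draws total 10 mL, against roughly 400 mL of blood in a 5 kg infant, or 2.5%, and about 0.3% at 40 kg. The infant loses roughly 4 mg of iron and at most about 0.3 g/dL of haemoglobin, with the last draw unable to affect earlier readings. The marrow replaces this over days to weeks. Losses would need to be several times larger, or follow-up longer, to reshape the curves.

Dilution could lower ferritin by roughly 5–10% around closure, but standardised fluids should make that transient and similar in both groups.

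The curves should therefore be nearly superimposed when expressed relative to each child's baseline, which varies considerably with age. Both should be flat from the previous day to induction, flat or slightly lower at closure, near baseline at 6 hours, and modestly higher at 24 hours, probably still within the normal range. With very mild inflammation, the rise may be barely detectable and will be proportionally much smaller than that of CRP. No sampling-induced decline or separation by technique is expected.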